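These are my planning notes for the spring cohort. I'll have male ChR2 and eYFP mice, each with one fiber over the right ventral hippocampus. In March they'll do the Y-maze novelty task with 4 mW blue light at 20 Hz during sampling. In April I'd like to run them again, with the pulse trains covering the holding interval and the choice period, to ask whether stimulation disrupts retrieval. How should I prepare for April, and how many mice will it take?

My instinct is to put March's control mean into the power calculation, but that could badly overstate my power. On a repeat session with this light through the delay and test, opsin-free mice score at chance. ChR2 would have no preference to abolish, however many mice I ordered. The light is probably to blame, though a reused arm seeming less new is an outside possibility.

So I need a pilot. I'll give separate opsin-free males the March experience and the same gap, then run them tethered on the April schedule, half with the laser on and half with it off. I'll score novel-arm time as a percentage of time in both goal arms.

If both halves clearly beat 50%, I'll go ahead and calculate numbers from the light-on margin. If neither does, I'll examine the assay, tether and retesting, then pilot the light again once preference returns. If only the lit half fails, I'll try covering the connector and implant and repeat the pilot.

Unless lit controls clearly prefer the novel arm, I'll cancel April and limit my claim to encoding.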